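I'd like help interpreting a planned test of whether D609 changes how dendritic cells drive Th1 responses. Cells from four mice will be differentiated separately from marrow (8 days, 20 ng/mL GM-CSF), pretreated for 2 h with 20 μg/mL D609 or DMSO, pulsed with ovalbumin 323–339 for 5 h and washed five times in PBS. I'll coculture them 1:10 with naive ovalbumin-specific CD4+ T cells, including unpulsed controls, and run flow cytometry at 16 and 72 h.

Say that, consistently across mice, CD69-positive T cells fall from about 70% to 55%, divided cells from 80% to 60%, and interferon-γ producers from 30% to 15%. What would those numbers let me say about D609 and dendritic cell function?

Let's start with what the cytometer sees. All three signals come from T cells: CD69 reflects early stimulation, division reflects sustained stimulation, and interferon-γ reflects activation plus differentiation. Each depends on how many peptide-bearing dendritic cells are present and how well each one works.

If D609 left function untouched and simply killed dendritic cells, we could see all three fall. How much killing would we need? At 1:10, each dendritic cell can contact many T cells, so losing a few percent should barely register. As a rough estimate, we would need to lose a third to a half or more. Our exposure is about 75 μM for at most seven hours, within the usual working range for D609, and is followed by washing. Death on that scale is therefore unlikely. Counting live cells when we set the ratio, and reading their viability in the 16 h sample, would check both immediate and delayed loss.

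Could carried-over drug act directly on the T cells? After five washes and dilution into coculture, very little of this water-soluble, fairly unstable compound should remain, so we can set that aside.

Next, would we see less interferon-γ without any specific change in Th1 instruction? We would, because its production rises with successive divisions. If the producers have all divided, they make up 30/80, or about 38%, of divided cells in controls and 15/60, or 25%, after treatment. That hints at an additional effect on differentiation, but fewer rounds of division could explain it, so we should compare cells within matched division peaks.

With unpulsed controls near baseline, we can say that D609 pretreatment reduces the ability of these dendritic cells to prime naive CD4+ T cells, roughly halving the frequency of interferon-γ producers. Altered function is the likeliest reading. The numbers do not yet establish a Th1-selective effect or identify the enzyme responsible.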